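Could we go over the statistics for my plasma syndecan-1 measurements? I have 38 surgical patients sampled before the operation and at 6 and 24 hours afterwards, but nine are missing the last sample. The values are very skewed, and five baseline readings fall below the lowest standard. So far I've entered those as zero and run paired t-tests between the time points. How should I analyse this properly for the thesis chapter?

Use a linear mixed model on log-transformed concentrations, with time as a categorical fixed effect and a random intercept for patient. Logging handles the skew, and the model keeps all 38 patients. Check the residuals, and use an unstructured covariance if the spread differs between times.

Replace the zeros, because those readings are low rather than absent. If plasma remains and the kit permits, reassay at a lower dilution. Otherwise, enter half the lowest standard, corrected for dilution, and check that using the full limit gives the same conclusion. If it doesn't, use a left-censored (Tobit) mixed model.

Find out why the nine samples are missing. The model assumes missingness is explained by the data it contains, which early discharge or deterioration could undermine. Compare those patients' earlier values and clinical features with the rest, and repeat the analysis in the 29 complete cases.

In the chapter, give the number, median and interquartile range at each time, and plot individual trajectories on a log axis. Report the overall time effect, then the three comparisons as geometric mean ratios with 95% confidence intervals and Holm-adjusted p values. Paired Wilcoxon tests are a reasonable fallback if residuals remain poor. If patients received substantial fluids, add an albumin-corrected sensitivity analysis, since haemodilution can hide part of a rise.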